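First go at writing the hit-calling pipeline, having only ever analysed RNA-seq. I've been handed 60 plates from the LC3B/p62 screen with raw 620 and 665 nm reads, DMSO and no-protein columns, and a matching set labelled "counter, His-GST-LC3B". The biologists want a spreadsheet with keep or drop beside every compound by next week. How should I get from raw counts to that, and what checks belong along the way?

Don't drop compounds on that counter-screen alone. It contains LC3B, so real binders might lower its signal too, possibly by altering how the tagged molecules associate. Ask the biologists now to run the hits against plain His-GST, at the same protein concentration with the same antibodies and buffer.

Work plate by plate, treating each as its own batch. Join the reads to the compound map and calculate 10,000 × 665/620 for each well. Percent inhibition is then 100 × (DMSO − well)/(DMSO − no-protein), using that plate's median control ratios.

Check each plate with Z′, which is 1 − 3 × (sum of the two control SDs)/(absolute difference of their means). Pass plates at 0.5 or above, inspect those at 0.4-0.5 and request repeats below that. Plot heatmaps and controls in run order to catch edge effects, stripes and drift. Use B-scores only if there are spatial patterns and hits are sparse.

Call hits at three robust SDs (1.4826 × MAD) above the compound median, with a floor of around 30% inhibition. Flag wells whose 620 nm counts differ from DMSO by more than about 20-30%, since quenching or fluorescence distorts the ratio.

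Normalise the counter plates to their own controls, confirming the layout and absence of p62 with the biologists. Plot primary against counter inhibition to see the groups.

Drop inactives and keep primary hits with little counter activity. Mark those inhibiting both, even equally, "keep, pending His-GST". Drop any that then inhibit His-GST similarly. The rest are unproven until tested for binding to GST-free LC3B by SPR or thermophoresis. Include all values, flags and a reason in the spreadsheet, and add a "retest" category so failed plates and borderline compounds aren't silently dropped.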